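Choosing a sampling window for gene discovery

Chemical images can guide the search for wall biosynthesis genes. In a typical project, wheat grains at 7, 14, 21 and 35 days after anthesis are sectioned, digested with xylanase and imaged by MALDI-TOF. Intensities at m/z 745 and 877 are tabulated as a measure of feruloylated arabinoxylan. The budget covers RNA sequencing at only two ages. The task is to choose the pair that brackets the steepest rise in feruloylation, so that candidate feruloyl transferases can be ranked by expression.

Repeat the imaging with acetylxylan esterase in the xylanase digest before choosing any ages. Immature wheat arabinoxylan carries abundant acetyl groups, and xylanase alone yields strong acetylated ions at m/z 743 and 875. Their M+2 isotopes, about 10% as intense, merge with the much scarcer feruloylated ions unless resolving power approaches 70,000. Early values are inflated, so a real rise can look like a plateau or a decline. Genes matching that profile might have nothing to do with ferulate.

1. Select an esterase, such as a CE6 enzyme, and verify that a feruloylated standard survives it. Alkaline deacetylation would destroy the ferulate esters too.
2. Desalt the esterase and a GH11 endoxylanase into water. Apply them as a fine mist, beginning with 5 U/mL xylanase at 0.3 µL/mm², and hold at 40 °C in saturated humidity for three hours.
3. Titrate the esterase on day 7 tissue until no 42 Da ladders remain, then use that mixture throughout. Deacetylation enlarges the unmodified oligomer pool and may improve xylanase access, so uniform treatment makes ages more comparable.
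4. Digest neighboring sections with xylanase alone to learn which ages are acetylated, since intermediate stages are poorly characterized. Include lichenase only if β-glucan is also of interest.
5. Spray the same amount of xyloglucan heptasaccharide on every section as an internal standard, because young tissue can respond many times more strongly. Coat with DHB and equimolar dimethylaniline.
6. Confirm the loss of 743 and 875 and the survival of 745 and 877. Where a parent lingers, subtract its predicted M+2 signal and regard small remainders as uncertain.
7. Divide feruloylated by nonferuloylated signal at each age. The result is a relative index, as the two classes ionize differently.

Choose the sequencing ages on either side of the steepest increase in this index.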